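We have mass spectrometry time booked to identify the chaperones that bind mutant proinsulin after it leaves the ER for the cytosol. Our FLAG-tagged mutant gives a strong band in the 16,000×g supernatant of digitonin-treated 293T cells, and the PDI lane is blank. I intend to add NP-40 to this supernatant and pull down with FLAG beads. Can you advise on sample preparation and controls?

Establish first that your bait is free. Vesicles moving between the ER and Golgi remain in that supernatant despite the blank PDI lane. NP-40 would dissolve them, giving you luminal partners and contacts formed after lysis. The strong band is an upper bound, and little of it may be usable.

1. Run a pilot without NP-40. Set aside the first pellet and a supernatant aliquot, and spin the balance at 100,000×g for 30 minutes in the cold.
2. Require Hsp90 in the final supernatant, with no ERGIC-53, PDI or BiP.
3. Deplete both supernatants with FLAG beads and control beads, without added detergent. Only accessible bait should bind specifically.
4. Calculate the free share as final supernatant / (final supernatant + both pellets), adjusting for cell equivalents, and scale up accordingly.
5. Use the cleared material for mass spectrometry, with untagged cells as a control.

If the bait appears only after proteasome inhibition, report its partners as specific to that condition. Verify signal peptide removal before describing it as retrotranslocated.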